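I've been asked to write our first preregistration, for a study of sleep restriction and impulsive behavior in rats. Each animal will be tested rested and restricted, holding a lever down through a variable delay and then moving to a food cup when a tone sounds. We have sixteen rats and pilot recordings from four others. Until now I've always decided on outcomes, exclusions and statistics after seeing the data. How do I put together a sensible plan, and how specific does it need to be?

Make it specific enough that a colleague could run your analysis without asking you anything. Use the OSF template, and rehearse every decision on the four pilots, keeping them out of the final sample.

Choose one primary outcome. If early releases go unpenalized, I'd use false starts (releasing and pressing again before the tone) per trial at long delays, since cup entries miss these and easy trials can dilute an effect. Levers may differ from nose holds, so use the pilots to check that false starts are common and to define a long delay and a minimum release duration. If releasing ends the trial, use the proportion of initiated trials with a release before the tone. Make early cup entries secondary, alongside omissions and reaction times to detect sleepiness.

State the restriction protocol, counterbalanced order, recovery interval, blinding and numerical exclusions, such as fewer than 30 trials in either condition. A two-sided paired t test at 0.05 is reasonable, and sixteen rats give 80% power for a standardized paired difference of about 0.75.

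Register before collecting data. You can still explore afterward, provided you label it and report deviations.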